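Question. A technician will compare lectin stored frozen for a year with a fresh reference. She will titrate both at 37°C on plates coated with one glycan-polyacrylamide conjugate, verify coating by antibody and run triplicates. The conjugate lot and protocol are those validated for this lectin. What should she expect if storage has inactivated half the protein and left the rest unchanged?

Model answer. A single artificial display is being used to measure recognition, which can understate binding when a target lacks its usual support. In specificity screens, a glycan can fail on one carrier and bind on another, possibly through poor accessibility, so a true ligand is rejected.

That error requires a display that the protein cannot use. This lectin is already validated with this conjugate under these conditions, and both samples meet the same surface. A difference between them therefore reflects the lectin.

She should expect the stored sample to need about twice the total concentration to match the reference signal. One carrier at the usual temperature is enough. She should run both dilution series on the same plate, subtract the glycan-free carrier's signal, and estimate activity from the shift between the curves.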